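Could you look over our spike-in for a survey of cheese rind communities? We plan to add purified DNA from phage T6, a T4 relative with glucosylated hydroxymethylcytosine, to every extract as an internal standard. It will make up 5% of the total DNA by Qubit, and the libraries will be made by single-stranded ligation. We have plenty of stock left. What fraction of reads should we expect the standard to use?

Allow for roughly 14% until you have checked the stock. Qubit appears to report only about a third of the DNA present when it is modified like T4's, probably because the modification interferes with the dye. You would therefore add more standard than you intend, and single-stranded ligation recovers such DNA well enough for the surplus to show. Severe dropout is a feature of multiple displacement amplification.

The threefold figure comes mainly from T4, so get your own value for T6. Remove RNA and free nucleotides, which inflate absorbance, from both the standard and some ordinary double-stranded DNA. Measure each by absorbance and by Qubit. Divide T6's absorbance-to-Qubit concentration ratio by the ordinary DNA's ratio, and call the result k.

Your present recipe should give a read fraction near 5k/(5k + 95), which is 15/110 if k is 3. It may come out lower, because some library penalty can remain. To aim for a true 5% by mass, divide your planned spike volume by k.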